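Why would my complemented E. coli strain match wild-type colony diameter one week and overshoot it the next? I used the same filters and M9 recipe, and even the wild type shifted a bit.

Most likely the plates or growth conditions differed between weeks, since your wild type moved too, and the complemented strain responded more strongly. In order, I would consider these causes:

1. The plates differed despite the recipe. Depth, age and drying all affect growth on filters, so pour a measured 25 mL, dry for a fixed time and use plates of the same age. Keep incubation time and shelf position constant too.

2. Crowding or inoculum differed. Sparse colonies grow larger, so fewer colonies on the complemented filters could explain the whole overshoot. Start from cultures at the same growth stage and match colony numbers.

3. Expression of the complementing gene varied. If it is on a plasmid, copy number or inducer level can push it beyond the native amount. Streak freshly from frozen stock, keep antibiotic and inducer consistent, and give the controls the empty vector.

The quickest check is to plot diameter against colonies per filter for both weeks. If the strains fall on one curve within each week, crowding explains the overshoot.

Next, run wild type, mutant and complement together on three separate days, with three filters each, and compare ratios to that day's wild type. Two weeks alone cannot distinguish an overshoot from ordinary scatter. If it persists, try a single chromosomal copy under the native promoter.

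If diameters stay erratic and isolated colonies look lopsided, suspect motility, since flagellated E. coli can move on a filter even over hard agar. Unless flagella matter to your phenotype, test a ΔfliC parent, and move all three strains into that background if it grows more uniformly.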